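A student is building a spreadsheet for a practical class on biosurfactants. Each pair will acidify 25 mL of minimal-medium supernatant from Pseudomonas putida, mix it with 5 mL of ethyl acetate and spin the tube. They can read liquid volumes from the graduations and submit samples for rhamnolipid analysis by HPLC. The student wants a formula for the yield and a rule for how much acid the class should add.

The starting mass S ends up in water (A), solvent (O) or an interphase between them (I), so S = A + O + I. Obtain S, A and O from concentration times measured volume. Rearranging gives

O/S = (S − A)/S − I/S.

From pH 1 to 6, expect (S − A)/S to be nearly one. Yield therefore depends chiefly on I, which aqueous readings cannot reveal, so O must be measured. Because the interphase grows toward both ends of that range, aim for pH 3. Trapping is inferred and this optimum approximate, so confirm it by comparing O/S at nearby settings.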